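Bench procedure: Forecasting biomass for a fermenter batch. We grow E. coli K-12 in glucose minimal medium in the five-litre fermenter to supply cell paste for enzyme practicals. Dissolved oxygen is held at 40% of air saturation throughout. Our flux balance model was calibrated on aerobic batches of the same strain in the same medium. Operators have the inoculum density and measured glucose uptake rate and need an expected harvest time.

1. Keep the existing ATP maintenance values, because these oxygen-supplied batches match the calibration. Replacement is needed when an aerobic fit is applied to anaerobic growth, where the total falls from about 70 mmol/gDW/h in fast growth to a nearly flat 20.
2. Leave oxygen uptake open, enter glucose uptake and maximize growth to obtain the rate μ.
3. Calculate harvest time as ln(target density/starting density)/μ, since growth is exponential.
4. Confirm with a mid-run density reading, since maintenance figures are not consistent across laboratories.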